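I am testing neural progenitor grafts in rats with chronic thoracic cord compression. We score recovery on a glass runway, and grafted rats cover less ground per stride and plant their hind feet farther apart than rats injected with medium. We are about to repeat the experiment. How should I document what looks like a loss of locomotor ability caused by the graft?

Grafts can increase pain even while helping movement, and rats protecting tender feet may rank last on a runway despite being stronger. Track touch and heat sensitivity whenever you record gait, using stimuli suited to rats. At the endpoint, compare swimming speed and rotarod latency with shams. Water unloads the feet, and postponing rotarod training avoids possible rehabilitation. Claim motor loss if grafted rats do worse on both, but suspect guarding if they do better and are hypersensitive. This reasoning rests on sparse mouse evidence, so retest gait under non-sedating analgesia.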